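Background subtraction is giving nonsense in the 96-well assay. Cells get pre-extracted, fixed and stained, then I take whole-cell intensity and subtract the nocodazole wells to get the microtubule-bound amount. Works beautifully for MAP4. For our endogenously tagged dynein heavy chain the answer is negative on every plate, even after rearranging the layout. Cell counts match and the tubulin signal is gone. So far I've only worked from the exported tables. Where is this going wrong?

Your nocodazole wells probably aren't a valid blank for dynein. Subtraction assumes that everything off microtubules stays constant, but depolymerisation makes dynein accumulate at G2 nuclear envelopes and unattached kinetochores. These pools survive extraction and can exceed the small microtubule-bound pool in controls, whereas MAP4 simply washes out.

Open a dozen images per condition with identical display settings. Nuclear rims or dots on condensed chromosomes would support relocation, as would a bright subpopulation with 4N DNA in your per-cell tables. If the increase is uniform, run untagged cells with and without drug to check for nonspecific signal. Check the masks too, since shrinking cells can raise mean intensity without changing integrated intensity.

On the next plate, use identically processed untagged cells for background and treat nocodazole as a separate condition. Keep treatment to about 30 to 60 minutes, exclude mitotic cells, and measure cytoplasm outside a nuclear mask expanded by 1 to 2 µm. Gating on G1 also helps, because G2 cells can form cytoplasmic dynein spots. You can try these masks and gates on your existing images.

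For the microtubule-associated pool, compare dynein within a tubulin mask against adjacent cytoplasm in untreated cells. If that is barely above background, extraction is probably removing transiently bound motors, and direct fixation or live TIRF with a fluorescent tag will work better.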